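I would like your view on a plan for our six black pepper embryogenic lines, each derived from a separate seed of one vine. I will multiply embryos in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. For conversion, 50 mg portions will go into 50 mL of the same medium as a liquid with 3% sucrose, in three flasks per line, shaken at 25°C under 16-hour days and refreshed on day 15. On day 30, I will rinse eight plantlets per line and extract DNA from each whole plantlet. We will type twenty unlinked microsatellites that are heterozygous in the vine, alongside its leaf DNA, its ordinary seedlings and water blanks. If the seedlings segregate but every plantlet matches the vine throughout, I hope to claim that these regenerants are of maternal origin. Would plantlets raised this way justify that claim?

A seed contains both maternal tissue and a sexually produced embryo, so either could have founded a line. Black pepper commonly self-pollinates, which means a sexual embryo may carry no foreign alleles. Still, with ordinary segregation, a selfed embryo has only a one-in-two chance of retaining the vine's heterozygous genotype at each locus. Across twenty unlinked loci, that is about one in a million. Duplicated loci could look heterozygous without segregating, but your ordinary seedlings test exactly that, and even ten informative markers would leave only one chance in a thousand.

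Could maternal DNA disguise a sexual plantlet when you extract it whole? Remnants of the seed would supply the missing alleles, but they would need to contribute a substantial share of the template to restore a convincing heterozygous profile at about ten loci. Your material will have been multiplied as embryos, transferred in 50 mg portions into a thousand times that mass of liquid, given fresh medium and rinsed. Any passive residue would be tiny beside the DNA of a growing plantlet. Living mixtures of maternal and zygotic cells are conceivable, but somatic embryos arise from one or a few cells, so a mixed line should yield some plainly nonmaternal plantlets.

The culture conditions offer no route to a false match either. Sucrose, light and shaking affect which embryos convert, but cannot restore alleles lost at meiosis. Mutation in culture would tend to create mismatches. Contamination of reagents with vine DNA or amplified product should appear in the water blanks and blur segregation in the seedlings.

Conversion might favour one component of a mixed line, and eight plantlets could miss a minority. That restricts what you can say about every embryo in the cultures, but leaves the origin of the tested plantlets unaffected.

Yes, the result you describe would justify calling these regenerants maternal in origin, with high confidence, although it would not identify which maternal tissue produced them. Raise and type them as planned.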